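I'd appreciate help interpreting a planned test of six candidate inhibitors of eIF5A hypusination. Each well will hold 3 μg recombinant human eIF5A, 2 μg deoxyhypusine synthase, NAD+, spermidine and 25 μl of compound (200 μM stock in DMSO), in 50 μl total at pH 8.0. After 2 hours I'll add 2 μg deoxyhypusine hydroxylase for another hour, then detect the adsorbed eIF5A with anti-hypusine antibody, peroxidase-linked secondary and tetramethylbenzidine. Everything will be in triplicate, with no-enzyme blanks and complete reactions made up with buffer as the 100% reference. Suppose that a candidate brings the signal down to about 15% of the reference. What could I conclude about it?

Hypusination depends on two properly folded enzymes recognising a folded protein substrate. The synthase transfers an aminobutyl group from spermidine to eIF5A, and the iron-dependent hydroxylase then converts that intermediate to hypusine. Your signal also depends on eIF5A adsorbing to the plate, so anything that disrupts folding or adsorption can look like inhibition.

Adding 25 μl of stock to a 50 μl reaction gives 100 μM compound, but also 50% DMSO. Enzyme assays usually keep DMSO to around 1–2%, and at 50% it is likely to impair these enzymes severely and may alter plate binding too. Your reference contains buffer in its place, and the no-enzyme blanks cannot reveal activity lost to solvent.

You therefore could not conclude that the candidate is an inhibitor. DMSO alone could readily reduce the signal to 15% or below, and I would expect all six candidates to look inhibitory, whether or not they are active.

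Prepare more concentrated stocks, such as 10 mM, so that 0.5 μl gives the same 100 μM with 1% DMSO. If you only have the present stocks, 1 μl gives 4 μM with 2% DMSO. Use complete reactions with matching DMSO as the 100% reference, and check that they retain good activity relative to buffer. A candidate that still lowers the signal under those conditions would merit a dose–response curve and separate tests against each enzyme.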